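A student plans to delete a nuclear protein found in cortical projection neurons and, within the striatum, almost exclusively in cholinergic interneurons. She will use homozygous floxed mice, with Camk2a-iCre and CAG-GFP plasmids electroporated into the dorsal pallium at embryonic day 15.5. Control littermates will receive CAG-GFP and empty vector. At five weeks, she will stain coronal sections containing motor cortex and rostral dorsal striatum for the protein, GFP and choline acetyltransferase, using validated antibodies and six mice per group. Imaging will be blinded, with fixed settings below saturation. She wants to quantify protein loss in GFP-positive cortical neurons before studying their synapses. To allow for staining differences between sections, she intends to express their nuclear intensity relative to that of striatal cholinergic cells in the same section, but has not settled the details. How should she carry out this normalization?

A useful staining reference must contain the protein, share the section's processing and escape the deletion. The cholinergic cells meet the first two conditions. Because every cell in these mice carries floxed alleles, the third depends on where Cre goes.

The Camk2a promoter might seem worrying, since it can drive expression in the striatum as well as the cortex. Here, however, Cre arrives on a plasmid, and a promoter can only act in cells that receive it. Electroporating the dorsal pallium at embryonic day 15.5 targets progenitors that mainly produce upper layer projection neurons. Striatal cholinergic interneurons arise in the ventral telencephalon, mostly earlier, so we can be quite confident that their alleles will remain intact.

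What about green signal in the striatum? Electroporated cortical neurons send axons there, so GFP fibres are expected and do not imply local recombination. Nor should those fibres contribute appreciably to the measurement of a nuclear protein. Altered cortical input could conceivably change expression in the interneurons, but nothing given suggests that it does.

Neighbouring GFP-negative cortical neurons might look like a better reference because they are closer. Yet some could have received enough Cre to recombine without showing detectable GFP. The striatal cells avoid that ambiguity. Their sparseness would make an average over the whole striatum misleading, but choline acetyltransferase staining lets her pick them out individually.

She should therefore go ahead with her chosen reference. In each section, she should select cells by GFP or choline acetyltransferase and outline their nuclei with a DNA counterstain, so that nuclei lacking the protein are still included. After subtracting local background from each mean nuclear intensity, she should divide each cortical value by the median cholinergic value from that section. She should then average these ratios within sections and within mice, comparing six values per group. Dividing the Cre group's mean by the control mean estimates the fraction of protein remaining, and one minus that fraction gives the loss.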